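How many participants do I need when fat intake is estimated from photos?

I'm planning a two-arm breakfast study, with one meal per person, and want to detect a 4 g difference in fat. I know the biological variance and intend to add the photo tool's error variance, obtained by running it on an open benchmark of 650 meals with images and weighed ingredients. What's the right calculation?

For 80% power at two-sided 5% significance, you need about 16 × (biological variance + error variance)/4² per arm, assuming independent, additive measurement error. But verify the benchmark's fat values before estimating that error variance.

They are sums over recorded ingredients, and recording mistakes will count against your tool. Imagine 8 g of oil entered as 800 g. That alone adds roughly 792²/650, or 965 g², to the variance, which means nearly a thousand unnecessary participants per arm.

Before running the tool, sort meals by mass and by each nutrient to find impossible values. Also look for ingredients far beyond their customary amounts or inconsistent with the meal's total, since normal mass doesn't guarantee normal fat. Open the suspect images. Where independent evidence establishes the right weight, substitute it and recalculate the nutrients. Set aside irreparable records, but keep meals that really are huge or merely hard to predict.

Then compute d = estimate − reference under both the released and revised labels. Put mean(|d|), mean(d) ± 1.96 × SD(d) and your change log in the protocol for both, and size the study with the revised SD(d)².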